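How many of my negatives were just unfinished? I've been reading about Toxoplasma mutants that survive a drug but grow very slowly in it. Survival is counted from bare patches in a layer of host cells, and theirs take about twelve days to show. At the routine week, living parasites are scored as dead.

Then there are the tumour lines that seem to ignore an inhibitor of the enzyme MTAP for six days, long enough for a reference line to respond. By twelve days they are highly sensitive. Extra enzyme possibly protects them at first.

The biology differs, but both verdicts come from using a faster case's clock.

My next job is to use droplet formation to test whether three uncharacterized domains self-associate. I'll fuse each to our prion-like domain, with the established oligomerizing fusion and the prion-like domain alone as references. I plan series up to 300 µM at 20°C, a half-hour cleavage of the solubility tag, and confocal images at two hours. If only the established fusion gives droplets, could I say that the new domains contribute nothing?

I'd be timing unknowns by my best performer, which makes modest, slow activity indistinguishable from none. A weakly associating fusion would be my slow parasite or late-responding tumour line. Its threshold might be well below that of the lone domain, yet both would look blank, and I'd discard a real interaction.

So I couldn't say it. Weak constructs in this system can sit clear for 10–12 hours with their tags fully removed and then form droplets, probably because nucleation takes so long. Two-hour images wouldn't even give me lower bounds. I'll seal the chambers as the protease goes in, hold them at 20°C, and compare all five constructs at 14 hours. At 24 hours I'll check that the objects are round droplets, and keep waiting if any threshold has moved down.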